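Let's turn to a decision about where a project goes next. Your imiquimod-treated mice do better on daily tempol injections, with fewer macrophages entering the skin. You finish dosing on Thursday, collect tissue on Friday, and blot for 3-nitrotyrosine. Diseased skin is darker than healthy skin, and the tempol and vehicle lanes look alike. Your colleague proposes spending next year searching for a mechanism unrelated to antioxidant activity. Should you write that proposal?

You can't decide from Friday's skin. Tempol pushes this signal down within thirty minutes, and a day later it has climbed all the way back, even in mice that are getting better. You would see those matching lanes whether or not the drug had suppressed nitration on Thursday. So treat another cohort, and freeze each animal's skin half an hour after its last injection of tempol or vehicle. If the tempol lanes are lighter then, the drug does suppress nitration transiently, and your colleague's reason for changing direction disappears.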